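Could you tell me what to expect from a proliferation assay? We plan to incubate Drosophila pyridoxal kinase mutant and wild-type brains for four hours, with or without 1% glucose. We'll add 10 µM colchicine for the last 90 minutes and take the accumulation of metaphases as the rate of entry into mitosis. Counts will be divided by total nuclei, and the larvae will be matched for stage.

Differences in brain size would be most people's concern, but dividing by total nuclei takes care of that.

Look instead at your use of a blocking step as a measuring device. Accumulation behind a block reports the arrival rate only if the block holds, and the conditions being compared may themselves change how well it holds. A leakier group then looks slower.

Your block holds unevenly. Wild-type brains, and mutants without glucose, lose their spindles in colchicine. In mutants given glucose, about 40% of mitotic cells retain them, and some go on to anaphase. Stabilized microtubules are the suspected reason, though that is unproven. Expect this group's count to understate mitotic entry, by an amount I can't predict. You could conclude that sugar slows mutant proliferation even if it doesn't.

Put 1.7 mM tyrosine (0.31 mg/mL) in all four groups from the beginning, and add colchicine at 2.5 hours as planned. It cuts resistance by about half without detectably altering chromosome breakage. Pyridoxal phosphate improves arrest as well, but it suppresses breakage, so you would be studying rescued mutants. Because tyrosine leaves some spindles, record anaphases and immunostain parallel brains for tubulin. Its effect on proliferation isn't established, so confirm any difference without colchicine, for example by live imaging of mitotic entry with and without tyrosine.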